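Can a repeatable measurement miss much of its target? An antibody against the DNA base hydroxymethylcytosine can bind well when the opposite strand's cytosine is modified, yet barely bind when it is plain. Nobody knows why, and those sites are probably undercounted.

Likewise, standard genome software finds scattered repeats and short repeating units but can overlook long tandem arrays, returning a believable total on every run. Each method sees only some forms of what it supposedly counts.

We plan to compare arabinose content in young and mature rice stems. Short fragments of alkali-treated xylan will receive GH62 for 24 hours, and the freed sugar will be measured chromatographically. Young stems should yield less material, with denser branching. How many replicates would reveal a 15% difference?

Here too, one selective tool supplies a total, and replication cannot recover what it consistently skips. GH62 stands where the antibody and software stood, with closely spaced branches as the hidden class. Young stems could read disproportionately low, concealing a real difference.

Arabinose can survive prolonged GH62 treatment if the neighbouring xylose holds arabinose or methylglucuronic acid, although GH51 removes it. Findings vary between laboratories, so run a pilot before fixing numbers. Test both enzymes on isolated and adjacent standards, then on separate aliquots from each age. If GH51 cleaves both standards and frees more from your samples, adopt it, and calculate replication from the variation between plants in that assay.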